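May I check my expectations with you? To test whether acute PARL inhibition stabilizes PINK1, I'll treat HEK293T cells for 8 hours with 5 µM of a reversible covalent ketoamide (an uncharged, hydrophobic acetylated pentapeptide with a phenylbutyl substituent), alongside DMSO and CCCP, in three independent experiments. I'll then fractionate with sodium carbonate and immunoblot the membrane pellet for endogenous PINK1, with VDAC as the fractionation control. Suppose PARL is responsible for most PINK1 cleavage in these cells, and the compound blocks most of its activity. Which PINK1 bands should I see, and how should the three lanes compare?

A hydrophobic compound makes me think about depolarization, which would also stabilize PINK1. But uncouplers typically shuttle protons or accumulate as cations, and a neutral peptide ketoamide is suited to neither, so that seems unlikely at 5 µM.

With DMSO, expect little PINK1, because PARL's roughly 52 kDa product is released and degraded. CCCP should give a strong full-length band at roughly 63–66 kDa, since import stops. The inhibitor should raise membrane-associated PINK1 clearly above DMSO, probably less than CCCP does. Because import continues, expect full-length protein plus a form a few kilodaltons smaller, trimmed by the matrix processing peptidase, with little 52 kDa product. VDAC should be similar throughout.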